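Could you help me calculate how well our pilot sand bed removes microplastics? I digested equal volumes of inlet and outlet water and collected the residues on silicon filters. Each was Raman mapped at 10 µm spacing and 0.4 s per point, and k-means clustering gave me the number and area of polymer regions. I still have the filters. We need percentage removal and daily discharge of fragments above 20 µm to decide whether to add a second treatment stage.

Your 0.4 s exposure is what concerns me. Spectra weaken towards particle edges, so at that speed clustering tends to drop rims, lose whole fragments and split others. You might be seeing half the particles and a third of their area. Discharge would read low, and the losses need not cancel in the removal ratio. Remeasure first, using photographs for geometry and spectra for identity.

1. Clamp each filter flat and photograph it in darkfield, with your smallest target covering more than about 50 pixels. Touching particles merge, so prepare lighter deposits if necessary.
2. Blur lightly and threshold each pixel against its Gaussian-weighted local mean minus a constant. Start with windows of 49 pixels for large particles and 9 for small ones. A global threshold can miss many.
3. Tune the windows, constants and size boundary on several hand-marked images, minimising mean relative error in count, total area and summed Feret diameters. Inspect misses and false positives separately, since they cancel in totals.
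4. Collect about 20 s of signal at each particle's centre, shifting well inside the material for curved or hollow pieces, and match it to a library. Probe several spots on some particles to confirm that one suffices. Faint or mixed particles may still need careful mapping.
5. Count confirmed plastics above your cutoff and sum their optical areas. If you measure only a random n of N detected objects, multiply the totals by N/n.
6. Divide counts by the water volume represented to get concentrations. Percentage removal is 100 × (1 − outlet/inlet), and discharge is outlet concentration times daily flow.

Findings differ between laboratories, so check your own loss instead of applying my rough figures as corrections. Overlay a map on its photograph, rejoin split regions and take longer spectra from visible, unassigned particles. Mapped area divided by confirmed optical area is your recovery. Meanwhile, label the existing totals as probable underestimates.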